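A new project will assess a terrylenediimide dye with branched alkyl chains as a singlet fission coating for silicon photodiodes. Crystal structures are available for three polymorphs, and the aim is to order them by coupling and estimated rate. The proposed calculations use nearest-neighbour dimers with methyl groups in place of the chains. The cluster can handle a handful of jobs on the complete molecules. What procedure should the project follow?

Most people would first confirm that the methyl model reproduces the dye's excitation energies, and perhaps that hydrogen caps give a similar coupling. Both tests can pass a faulty model. In phenylethyl perylenediimide dimers slipped about 3.2 Å lengthwise and 0.4 Å sideways, either cap leaves excitation energies nearly intact while taking about 40% off the computed fission coupling. Ethyl is the minimum there, landing within about a tenth. Those findings have not been established for terrylenediimides or branched chains, but a similar effect could put your polymorphs in the wrong order.

1. Decide what coupling error you can tolerate, and choose the dimer on which the conclusion most depends. This puts the first expensive job where it counts.
2. Build it once with methyl and once with complete chains. Match the slips and spacing, and use your final monomer preparation, so that any difference comes from trimming.
3. Obtain both couplings between the singlet and triplet pair at one level, since mixing levels would confuse the comparison. A recipe that works for perylenediimides is nonorthogonal configuration interaction on CASSCF(8,8) ground, excited singlet, triplet, cation and anion monomer states, with charge-transfer configurations mixed into both singlet and triplet pair. Confirm that the active space suits your larger core.
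4. Retain methyl if it meets your tolerance. If it misses, try ethyl first, aligned as in the crystal, and restore more of the chain until the values agree. Agreement with the complete molecule is what qualifies a cap.
5. Repeat for the other polymorphs. In perylenediimides the cap's effect even changes direction with slip, so do not carry over a correction factor.
6. Compare the fission energy ΔE, triplet pair minus singlet, as well. Relative rates follow V² exp(−ΔE/2kT), where V is the coupling and kT the thermal energy, so several hundredths of an electronvolt matter at room temperature.
7. Assign an order only where polymorphs differ by more than the trimming error, and list the others together.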